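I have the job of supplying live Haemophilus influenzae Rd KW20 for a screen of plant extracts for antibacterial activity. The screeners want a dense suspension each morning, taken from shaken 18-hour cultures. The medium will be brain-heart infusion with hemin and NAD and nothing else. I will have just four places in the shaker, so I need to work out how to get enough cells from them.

My first thought is to use the broth as it comes, but that would forfeit around three quarters of the live cells I could have. With this strain, medium and harvest time, one tube begun at pH 9.0 supplies about as many as four begun at pH 7.5. Going acidic would make the yield worse still.

I'll therefore take cooled, autoclaved broth up to 9.0 with 1 M NaOH and pass it through a sterile filter. NAD doesn't keep in alkali, so the supplements, 2 µg/ml NAD and 10 µg/ml hemin, must wait until inoculation. Log-phase stock diluted 1:25 into 5 ml, at 37 °C and 250 rpm, will do for each tube.

The screeners need a figure for living bacteria, which means I must count colonies. An absorbance reading would include the dead ones. I should also ask them to confirm that their control wells behave normally with these cells. Unless those controls shift, all four shaker places get cultures started at pH 9.0.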